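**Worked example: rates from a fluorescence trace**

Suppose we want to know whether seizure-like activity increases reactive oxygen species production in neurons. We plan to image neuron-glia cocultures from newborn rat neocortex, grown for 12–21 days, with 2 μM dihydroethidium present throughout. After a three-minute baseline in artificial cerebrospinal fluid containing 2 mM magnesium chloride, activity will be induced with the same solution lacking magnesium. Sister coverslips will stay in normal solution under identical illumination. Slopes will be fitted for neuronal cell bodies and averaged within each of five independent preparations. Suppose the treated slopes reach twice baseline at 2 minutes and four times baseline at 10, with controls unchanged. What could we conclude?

Oxidised dihydroethidium accumulates, so the slope reports its rate of formation. Baseline normalisation largely cancels differences in cell size and loading, while the unchanged sister coverslips argue against continued loading or illumination causing the acceleration.

Those controls would not cancel effects specific to the treatment. Omitting 2 mM magnesium chloride lowers osmolarity by roughly 2%, far too little to explain a fourfold slope. Magnesium can also influence ethidium binding to nucleic acids, but intracellular magnesium is buffered and should change little within minutes.

Active neurons may also swell or depolarise their mitochondria, redistributing oxidised dye. To explain the result, this would have to generate an increasing signal several times larger than basal oxidation. With only 2 μM probe and brief loading, release of a limited stored pool is more likely to be a minor contribution.

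The reasonable conclusion is that magnesium-free treatment, used to induce seizure-like activity, progressively increases neuronal reactive oxygen species production, with probe oxidation about doubled at 2 minutes and quadrupled at 10. These ratios describe dye oxidation and do not identify the oxidant or its source, since red fluorescence alone is not specific for superoxide.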